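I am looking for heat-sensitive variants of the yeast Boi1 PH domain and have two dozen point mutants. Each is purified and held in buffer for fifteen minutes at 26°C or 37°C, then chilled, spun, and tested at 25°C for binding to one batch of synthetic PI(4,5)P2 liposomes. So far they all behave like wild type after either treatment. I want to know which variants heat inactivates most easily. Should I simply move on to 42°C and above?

Yes, go hotter. Raising the temperature can mislead when the readout is the growth of living cells, because cells respond to heat. Some boi1 mutants fail at 35°C yet grow at 37°C, possibly because the cells make more PI(4,5)P2. You are heating purified protein in buffer and testing it on the same liposomes at the same temperature every time. Nothing in the tube can make extra lipid or mount a stress response, so you have no reason to hunt for a hidden window at 35°C. Lasting inactivation should increase with temperature in the usual way.

1. Bring all the proteins to the same concentration in the same buffer, and divide them into equal aliquots.
2. Heat wild type for fifteen minutes at 37°C, 42°C, 47°C, 52°C, 57°C and 62°C in a thermal cycler with a heated lid. Keep a 26°C aliquot as the reference, and extend the series upward if binding survives.
3. Chill, spin and assay as before. Use an amount of protein at which the signal is proportional to input, and include a sample without liposomes to measure background.
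4. Subtract the background, and divide each signal by that protein's 26°C signal to obtain the fraction of binding retained.
5. Screen the variants at the highest temperature at which wild type retains most of its binding. Pick those that lose clearly more.
6. Run those candidates through a series in steps of about two degrees, and estimate the temperature at which half the binding is lost.
7. Rank them by how far that midpoint lies below the wild-type value, and confirm the leading variants with independent preparations.

Keep the heating time constant, since the midpoint depends on it. Your assay measures damage that persists after cooling, so a variant that unfolds and then refolds will score as resistant. For ranking heat inactivation, your plan is sound.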